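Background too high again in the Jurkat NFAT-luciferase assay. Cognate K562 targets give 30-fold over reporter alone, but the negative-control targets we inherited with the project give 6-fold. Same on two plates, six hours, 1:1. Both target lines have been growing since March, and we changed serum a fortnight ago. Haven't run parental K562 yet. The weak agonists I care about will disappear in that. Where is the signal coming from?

My best bet is the inherited control line itself. If it carries the cognate peptide with a supposedly non-binding HLA mutation, this TCR may still see it. It could also have picked up cognate cells since March, and a few percent might be enough. Less likely are a general K562 effect or the new serum, which the reporter-alone wells also get.

I'll look up the control construct, then run one plate with reporter alone, parental K562, current control, an early control vial and cognate targets, still at 1:1 for six hours. I'll duplicate it in old serum if any remains, and include TCR-negative or irrelevant-TCR reporters.

If parental and early control cells are silent, the culture is contaminated or has drifted, so I'll replace it from the freezer. If both control stocks stimulate only my TCR and parental is silent, I'll sequence the insert and switch to the same HLA with an irrelevant peptide. If parental also gives 6-fold, I'll test for mycoplasma and thaw fresh cells. If the background follows the serum, I'll change lots.

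Should it persist, I'll titrate targets from 1:1 down to one per ten reporters, choosing the ratio that best separates a weak agonist from matched control targets, and use those targets as my baseline.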